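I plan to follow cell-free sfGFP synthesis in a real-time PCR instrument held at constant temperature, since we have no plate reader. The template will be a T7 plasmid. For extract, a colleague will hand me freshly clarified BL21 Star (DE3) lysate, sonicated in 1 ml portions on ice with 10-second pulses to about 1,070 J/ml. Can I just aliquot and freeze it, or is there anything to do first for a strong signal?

Normally people freeze this strain's lysate immediately, but that sacrifices yield when sonication is as excessive as yours will be. Whatever instrument reads the fluorescence, you will get more sfGFP after a run-off step. Give the clarified lysate 1 hour at 37°C, then 10 minutes at 12,000 RCF and 4°C, and freeze only the supernatant. I can't promise it will equal a gently prepared extract. If your colleague can switch to about 540 J/ml, freezing directly is generally fine. Otherwise, do the run-off before you aliquot.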